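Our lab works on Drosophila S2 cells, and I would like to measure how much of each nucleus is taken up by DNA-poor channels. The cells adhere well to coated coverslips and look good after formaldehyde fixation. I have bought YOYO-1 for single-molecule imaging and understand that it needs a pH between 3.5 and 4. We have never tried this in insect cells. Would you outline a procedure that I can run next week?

The usual route is a quick change into acidic solution, and its flaw is that it deforms even fixed nuclei. They contract, including in water with almost no salt, so your channels could be altered before the first exposure. A volume loss of around 40% in ten minutes is a reasonable first guess, though it rests on sparse human-cell evidence and flies may differ. You would also get few localizations against a bright background. Have an enzyme supply the acid slowly instead.

1. Build in a structural check by feeding the cells EdU for about 12 minutes. After fixation and permeabilization, tag it with a color well away from YOYO-1.
2. Remove RNA with RNase, apply roughly 12 nM YOYO-1 for 45–60 minutes and rinse. Incomplete staining could make the center look falsely DNA-poor.
3. Acquire baseline confocal volumes in PBS, noting where each cell is.
4. Make up PBS with 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, and seal it over the cells at once. It must start near neutral and turn acidic on the specimen, so never use stored mixture. Pyranose oxidase scavenges oxygen too, but it will not provide the acid.
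5. Leave the slide for three to five hours. This slow approach is what spares the nuclei. Use a twin slide to confirm that the pH crosses 4 around hour three and levels off near 3.7.
6. Collect frames when brightness is about 20% of the original and well-separated flashes appear under 1–2 kW/cm² at about 490 nm.
7. Return to the baseline cells and remeasure their volumes, focus counts and distances from each focus centroid to its nearest neighbor. Expect to miss about one focus in ten, which by itself lengthens those distances slightly.

Stable volumes and spacings would be reassuring, but they cannot certify channels narrower than the confocal resolution.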